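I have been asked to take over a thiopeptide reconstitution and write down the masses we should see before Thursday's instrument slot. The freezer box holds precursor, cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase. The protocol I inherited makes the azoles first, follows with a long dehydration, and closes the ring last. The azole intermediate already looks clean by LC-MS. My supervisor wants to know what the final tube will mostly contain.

My first impulse is to write down the natural product's mass, but correct azoles tell me nothing about where dehydration will stop. What matters most is whether the synthase is in the tube while the dehydratase works. Here it is absent, so I should count every remaining serine as a water loss and look at the threonines too.

Could the early azoles block a serine and make the product heavy instead? I shouldn't assume so. Lactazole comes out 18 Da heavy when dehydratase and synthase arrive together after the azoles. Given time without the synthase, however, all five free serines react, and the product is mainly 18 Da light. Ring closure probably outruns the slow sites whenever it is available. So if our natural product keeps one serine, my leading prediction is native minus 18 Da.

I can test that before cyclizing. The linear intermediate should weigh the precursor mass less 20.026 Da per azole and 18.011 Da per dehydration. From its measured mass I will take away the leader amide and a further 18.011 Da to get the neutral macrocycle.

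On Thursday I need traces for the native mass and at least one water above and below, each about 0.1 m/z wide and spaced by 9.005 for doubly charged ions. I also want the leader amide trace and about ±100 m/z around the 4+ precursor, in case anything has stalled. MS/MS should place any extra or missing dehydration. I will call a peak native only if its retention and fragments match an authentic standard.

For actually making the native compound, I will start everything together: 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C.

The competition idea rests on semiquantitative endpoints in one pathway, and some systems do fine with azoles first. I will therefore run all three schedules side by side.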